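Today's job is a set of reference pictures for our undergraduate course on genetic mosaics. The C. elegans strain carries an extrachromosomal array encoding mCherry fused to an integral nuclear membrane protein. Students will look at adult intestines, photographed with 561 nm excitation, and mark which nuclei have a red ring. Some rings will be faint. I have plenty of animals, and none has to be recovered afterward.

Beginners would lose faint rings among autofluorescent granules, and raising the contrast would not separate them. Since these animals can die, I will give them a short bath in plain 95°C water, cooling them as soon as possible, within about a minute. The granules should go almost dark, and mCherry anchored in the envelope should stay lit and in place. A marker inside the nucleus would be poorly preserved and need live imaging. This fusion still needs checking, so I will photograph living worms alongside and compare the brightness and continuity of their rings.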